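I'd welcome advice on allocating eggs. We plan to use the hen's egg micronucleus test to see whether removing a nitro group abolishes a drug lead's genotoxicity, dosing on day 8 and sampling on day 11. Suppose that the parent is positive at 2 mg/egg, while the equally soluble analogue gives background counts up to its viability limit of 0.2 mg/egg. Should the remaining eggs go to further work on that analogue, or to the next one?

Your two compounds would be compared at very different exposures, because one kills sooner. When lethality shortens a dose series, activity can seem to vanish although it has only moved out of reach. Your analogue might be just as genotoxic as its parent, and you would wrongly credit the modification with fixing it.

Spend the eggs on that analogue. A day-8 negative capped by toxicity below 1 mg/egg needs a retest with one dose on day 9. In the few known cases this permits roughly two to ten times more compound, though we don't know why. Dosing daily from day 8 has shown no detection advantage.

Range-find afresh to beyond 2 mg/egg, as solubility allows. Then run at least three doses up to the new limit, alongside the parent and both controls, and collect blood on day 11.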